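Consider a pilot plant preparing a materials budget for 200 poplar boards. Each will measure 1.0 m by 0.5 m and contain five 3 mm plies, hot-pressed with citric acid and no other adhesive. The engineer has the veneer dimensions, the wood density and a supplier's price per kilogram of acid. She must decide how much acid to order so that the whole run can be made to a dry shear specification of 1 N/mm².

Binder consumption figures arise from multiplying a spread rate by the area coated, so they depend on how the board is assembled. Five plies make four joints, and ordinary gluing habits suggest counting eight faces. With citric acid alone, count four, because each joint should bring one treated face against untreated wood. Fully coating all eight would double the acid bill and invite severe delamination.

The solution required per treated face, in grams, is 134 times its area in square metres. Here that is 67 g per face, 268 g per board and 53.6 kg for the run. At 50% by mass, the order is 26.8 kg of acid, plus an allowance for spray losses and test boards.

That budget assumes the following procedure.

1. Select smooth, low-density sheets, which absorb more evenly.
2. Spray the upper side of the lowest four plies, keeping all remaining surfaces free of solution.
3. Label the sprayed sides and dry the sheets at 60 °C for six hours.
4. Assemble with labels up and grain parallel, finishing with the unsprayed ply.
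5. With the platens at 180 °C, hold 1.5 MPa for 5 minutes and 3.0 MPa for 10 minutes, then 1.5 MPa and 0.5 MPa for 2.5 minutes each.
6. Inspect cut edges and verify the shear specification. Dark brown joints are normal. Where plies part, look for overspray or a reversed sheet before raising the dose.

The acid forms esters with lignin and carbohydrates, making the wood itself the adhesive. A second coating might hinder contact, add steam or damage the wood, but none of these causes is established, and the settings are not optimised. Before ordering in bulk, the engineer can distinguish placement from quantity by making replicate boards with a full dose on one face, half on each and a full dose on each, all dried and pressed alike.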